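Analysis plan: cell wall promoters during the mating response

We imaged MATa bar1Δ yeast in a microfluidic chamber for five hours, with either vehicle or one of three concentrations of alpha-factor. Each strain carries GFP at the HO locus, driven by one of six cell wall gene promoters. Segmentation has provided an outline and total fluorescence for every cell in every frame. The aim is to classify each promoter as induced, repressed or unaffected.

A cell's total fluorescence arises from its promoter's activity multiplied by a general rise in reporter protein that accompanies the pheromone response. In sensitized strains, that rise can be three- to fourfold whatever the promoter. It grows with dose and needs Ste12, so neither property will count as evidence of regulation.

Before classifying anything, we will repeat the imaging with PGK1-GFP and TDH3-GFP at HO in the same background, plus an untagged strain, under every condition.

Shmoos will be kept during segmentation. We will subtract the matching untagged signal, divide by cell size, and take the ratio of treated to vehicle. Cytometry uses side scatter for this division, and we will substitute estimated volume. That substitute is unvalidated, so we will accept it only if both constitutive reporters come out near one.

We will also divide each raw fold change by that of the constitutive reporters, propagating both errors. Corrected values near one will mean no detectable regulation, and clear departures will go to mRNA measurement. Raw and corrected values will appear together.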